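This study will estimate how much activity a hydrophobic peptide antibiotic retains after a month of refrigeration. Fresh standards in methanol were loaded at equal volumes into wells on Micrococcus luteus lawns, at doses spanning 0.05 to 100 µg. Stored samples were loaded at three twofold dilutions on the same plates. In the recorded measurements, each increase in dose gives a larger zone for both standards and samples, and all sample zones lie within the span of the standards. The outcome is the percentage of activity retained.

A rising calibration curve misleads when zones shrink or disappear at heavier loadings, as can happen with hydrophobic peptides. Here the zones grow at every step, including the highest, so we will use the conventional analysis.

We will measure width w from the well edge, fit w² = a + b log₁₀(dose) to the standards, and check residuals and sample parallelism. Each sample's equivalent dose is 10^((w² − a)/b). Dividing by its nominal dose and multiplying by 100 gives the percentage retained. We will not extrapolate beyond the doses tested.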